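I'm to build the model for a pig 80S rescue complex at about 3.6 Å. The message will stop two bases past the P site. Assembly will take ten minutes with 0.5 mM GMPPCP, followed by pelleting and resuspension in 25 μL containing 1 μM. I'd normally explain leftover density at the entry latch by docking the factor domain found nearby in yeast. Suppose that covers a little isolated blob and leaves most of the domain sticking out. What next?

Before blaming disorder, I should think about what else could get in. We will have cleared a site of its polymer and then soaked it in something very like the monomer. Contacts made for one can hold the other, and a spin need not remove it all.

Here that means GMPPCP sitting where mRNA would run. Nor can I trust the 1 μM: if just 1 μL of my 25 is carried over, I really have about 21 μM. I know neither the carryover nor the affinity, so no occupancy calculation will exclude it. Trimming the domain until it fits could manufacture a factor contact.

My next candidate is therefore the assembly nucleotide, which may stay in an empty latch despite the nominal 500-fold dilution, although the support for that is slight. I'll size the blob against a well-resolved nucleotide. If they match, I'll refine GMPPCP against one half-map, check it against the other, and do likewise for other additives and ions. A convincing fit gets reported as probably due to reconstitution at 0.5 mM, and a doubtful one stays unmodeled.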